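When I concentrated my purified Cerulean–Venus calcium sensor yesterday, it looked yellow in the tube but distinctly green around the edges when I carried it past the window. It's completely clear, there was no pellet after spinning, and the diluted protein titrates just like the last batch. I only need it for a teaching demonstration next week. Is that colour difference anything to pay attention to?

No, that's just what a concentrated, healthy Cerulean–Venus protein should look like. The yellow is transmitted light: the two chromophores absorb violet, blue and blue-green, so what passes through looks yellow. The green is fluorescence, mostly from Venus, which emits at around 528 nm. Daylight excites it well, and the glow stands out at the edges and meniscus, where the tube guides and redirects the emitted light. With a clear solution, no pellet and a normal titration, there's nothing to fix.

For next week, keep it at 4 °C wrapped in foil. If you have plenty, snap-freeze a few small aliquots and store them at −80 °C as a spare. On the day, give the stock a quick spin and dilute it into your usual titration buffer.

The window effect would make a good opening for the class. Hold the stock against white paper to show the yellow, then against black card with a blue light from the side to show the green.

For the calcium response, put two equal samples side by side, one with about 1 mM EGTA and one with about 1 mM calcium in excess of any chelator. Use around 50 mM HEPES or MOPS, because calcium binding to EGTA releases protons and Venus dims in acid. A violet torch near 405 nm works better here than a blue transilluminator, which excites Venus directly and masks the FRET change. The difference can be subtle by eye, so try it beforehand and have your emission spectra ready to show.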